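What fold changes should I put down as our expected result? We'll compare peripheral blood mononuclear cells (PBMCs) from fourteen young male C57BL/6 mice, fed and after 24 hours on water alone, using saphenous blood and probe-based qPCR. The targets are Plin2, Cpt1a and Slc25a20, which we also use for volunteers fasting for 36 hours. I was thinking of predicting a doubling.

You are carrying a prediction across species, and across fasting durations too. That puts its direction in question as well as its size, because conserved genes need not respond alike in different animals or at different stages of a response.

Your three PPARα targets do go up in human PBMCs. In mice under your conditions, be prepared for no clear rise in Cpt1a or Slc25a20, and for a fall in Plin2. The discrepancy hasn't been explained. Having promised a doubling, you could mistake a perfectly good fast for a failed experiment.

Add Srebf1, Insig1 and Scd1, and make repression of this SREBP-1 pathway your stated prediction, with fasted-to-fed ratios below one for all three. I wouldn't give a size yet. Experience differs between labs, so use a pilot to check the direction and estimate the magnitude, sampling two hours after lights-on in both conditions. You can also predict about 13% weight loss and blood β-hydroxybutyrate near 1 mM. If those appear and the three added genes fall, record a successful response, even when Plin2 falls with them.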